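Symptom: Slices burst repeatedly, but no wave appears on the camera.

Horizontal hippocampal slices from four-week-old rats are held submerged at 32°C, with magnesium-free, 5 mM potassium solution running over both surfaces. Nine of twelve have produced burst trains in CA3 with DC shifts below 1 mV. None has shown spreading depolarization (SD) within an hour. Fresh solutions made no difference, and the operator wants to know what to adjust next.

Likely cause: This is normal for submerged rat tissue, which gives seizure-like events in around three slices out of four and seldom gives SD. Remaking solutions or switching to three-week-old rats is unlikely to help.

Check: Run mouse slices on the same rig as a positive control, recording from CA3 for a full hour. Roughly four in five should develop a shift near −3 mV and an optical wave moving at 3–4 mm/min. Keep both surfaces perfused, since top-only flow cuts the yield to about one in five. If the mouse slices also fail, inspect the flow and DC recording.

Remedy: Choose according to what the project requires.

- For spontaneous SD under submerged optics, continue with mice.
- For SD in rats, change to a true interface chamber or apply potassium focally.
- If neither animal nor setup can change, adopt seizure-like events as the endpoint.

Reporting: Do not call SD impossible. With none in n slices, the 95% upper limit is about 3/n, or 25% here, and higher if slices cluster by animal.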